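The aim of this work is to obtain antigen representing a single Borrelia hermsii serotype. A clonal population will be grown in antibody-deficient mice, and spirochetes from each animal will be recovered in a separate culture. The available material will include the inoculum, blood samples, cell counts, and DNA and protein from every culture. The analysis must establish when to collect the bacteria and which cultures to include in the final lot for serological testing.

We will assume that most cultures collected on day 10 would be mixed, and will harvest as early as yield permits. Gene conversion continues without antibodies, allowing variants to accumulate while the founder persists. Multiplying switching rate by generations predicts only a few percent at most, but routine typing can reveal more mixing than that suggests.

1. We will set the assay's purity requirement in advance, type the inoculum and retain its DNA.

2. We will choose the harvest day by typing serial pilot samples, beginning on day 3. Evidence for undetectable switching on that day comes from immunocompetent mice and is untested in SCID mice. The day-10 expectation also rests on thin evidence and may vary with strain, serotype and dose. Culture outgrowth will be minimized.

3. We will amplify the vmp expression locus from each culture and run undigested and digested products beside the inoculum. After partial digestion is excluded, extra bands or fragment sizes summing to more than the amplicon will flag a mixture.

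4. We will inspect traces for overlapping peaks, since a mixed culture can still match the founder best. Ambiguous reads will be resolved by deep sequencing or amplicon cloning. The chance that n clones reveal a variant at fraction f is 1 − (1 − f)^n, so we will use about 60 to detect a 5 percent variant with 95 percent probability.

5. We will pool only qualifying cultures and confirm the protein by immunoblot.

6. If few qualify, we will collect sooner or reclone by limiting dilution and retype. Recombinant Vmp will be considered if strict specificity is needed. Any material expanded directly in culture will also be typed, because switching occurs there too.

The effect of mixtures on serology is uncertain. Rejected cultures may still be evaluated for assays that do not distinguish serotypes.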